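Tetramethylpiperidine has four methyl groups crowding its nitrogen, and looks too bulky to be anything but a base. Nevertheless, when chemists couple a thiourea to a secondary amine using iodine, it attacks the reactive intermediate. Whatever it consumes is lost to the intended product.

Microscopists who count DNA breaks extend each broken end with an enzyme and fluorescent nucleotides. Natural nucleotides, included as spacers, are probably added much faster, leaving some tails invisible. In each procedure, a supposed helper uses up an opportunity that another ingredient needs.

Exercise.

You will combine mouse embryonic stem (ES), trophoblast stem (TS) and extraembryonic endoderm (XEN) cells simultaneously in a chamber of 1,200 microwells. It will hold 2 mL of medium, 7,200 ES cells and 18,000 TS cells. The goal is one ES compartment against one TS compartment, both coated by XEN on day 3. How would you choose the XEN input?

Solution. Each well averages six ES and fifteen TS cells. The small ES surface is the limited opportunity, like the intermediate or the broken ends. TS needs it, and XEN is the helper that also takes it. Generous XEN could therefore buy a good coat at the cost of the ES–TS junction. The chemist can change bases, but you need XEN and must adjust its proportion.

It is a measured property of these cells that XEN binds ES more strongly than TS does. About five XEN cells leave part of ES free, while about ten can wrap it completely. Sorting largely stops within 24 hours, so waiting is unlikely to help.

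Start with 5,400 XEN cells, or 4.5 per well. Because other laboratories' findings are mixed, also try 3,600, 7,200 and 12,000, changing nothing else. Stain all lineages on days 1 and 3, and select an input that retains direct ES–TS contact and finally coats both compartments.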